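Dear colleague,

When a protein stays in water instead of entering a detergent layer, it is tempting to decide that it has no lipid anchor. But aggregated proteins can do this with their anchors attached, probably because the lipid is enclosed. Pulling the aggregates apart with guanidine corrects the separation.

Likewise, a poor yield from a nickel column needn't mean that little tagged protein was made. Some positively charged fusions slip past the resin, perhaps with their tags obscured, and a long incubation in mild detergent helps. In each case, the handle may simply be out of reach. Now to your project.

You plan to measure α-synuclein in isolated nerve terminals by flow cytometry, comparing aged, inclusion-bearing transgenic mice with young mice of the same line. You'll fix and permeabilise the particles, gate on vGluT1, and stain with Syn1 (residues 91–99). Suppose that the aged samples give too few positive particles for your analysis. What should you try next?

Before pooling more mice, notice that you also grasp your target by one handle, in material where it aggregates. Enclosed handles go uncounted, however much sample you add. Yours is Syn1's epitope, on the fringe of the fibril core. It may be masked in seeded brain sections, and I suspect the same in your particles, though that needs testing. You could be discarding protein-bearing terminals and concluding that age had emptied them.

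Don't borrow the guanidine or the detergent soak, as you need intact terminals. Instead, split each preparation and stain one half with Syn1 and the other with a C-terminal antibody, such as Syn9027 (130–140). Set each gate from its own negative control, check that young samples give similar positive fractions, and compare intensity across all vGluT1 particles. Genuine depletion should lower both signals. If the C-terminal antibody finds many terminals that Syn1 misses, report possible masking and don't classify them as empty.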